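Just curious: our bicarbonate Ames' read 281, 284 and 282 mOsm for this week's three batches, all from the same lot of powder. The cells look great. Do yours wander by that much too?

I don't have batches of my own, but that much wander is entirely normal. A spread of 3 mOsm is about 1%, close to the repeatability of a typical lab osmometer, so you could get those three numbers by measuring one bottle three times. They're also right where bicarbonate Ames' should be.

With the cells looking great, keep making it the same way. If a batch ever lands about 10 mOsm from your usual value, reread it alongside the 290 standard, then check the final volume and bicarbonate addition.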